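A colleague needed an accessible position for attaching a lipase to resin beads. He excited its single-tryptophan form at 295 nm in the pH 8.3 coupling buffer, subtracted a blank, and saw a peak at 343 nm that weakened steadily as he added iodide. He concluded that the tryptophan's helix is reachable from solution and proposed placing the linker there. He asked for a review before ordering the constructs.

Such a spectrum sums every group excited at 295 nm, including any tyrosines ionized at pH 8.3. Tyrosinate emits at 340-345 nm, so the accessible emitter might lie far from his helix. Before ordering, he should measure a tryptophan-free lipase at the same concentration, pH and instrument settings. If it barely fluoresces, his interpretation is reasonable. If it fluoresces appreciably, he should install 7-azatryptophan at the original position and reassess accessibility, exciting at 310 nm and recording near 380 nm, after confirming that activity survives and unlabelled lipase gives no band.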